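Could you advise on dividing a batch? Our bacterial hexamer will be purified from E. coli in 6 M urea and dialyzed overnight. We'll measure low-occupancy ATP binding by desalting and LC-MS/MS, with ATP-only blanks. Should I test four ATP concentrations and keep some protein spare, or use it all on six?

Either series credits everything recovered to what you added. Such totals run high when the specimen contributes something that the blank lacks. Iron assays of magnetic particles extracted from bacteria can flatter the yield, probably because intact cells bring extra iron. Your hexamer could likewise bring nucleotide, making weak binding look stronger and old ADP look like product.

Choose four, and use the spare protein. Even 6 M urea and extensive dialysis can leave ATP and ADP behind, apparently from the host, although the evidence is just traces in one protein. Extract one portion straight after purification in 80% methanol with labeled standards. Take another through the whole assay without ATP, correct it against buffer, and subtract its nucleotide per monomer from each blank-corrected occupancy.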